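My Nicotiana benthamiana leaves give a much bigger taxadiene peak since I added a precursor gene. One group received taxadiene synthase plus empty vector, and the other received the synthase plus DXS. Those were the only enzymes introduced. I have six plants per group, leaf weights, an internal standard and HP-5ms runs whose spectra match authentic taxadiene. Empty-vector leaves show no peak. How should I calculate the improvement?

Divide each taxadiene area at m/z 272 by the internal standard area and leaf weight, staying within the detector's linear range. Then report the ratio of group means with a confidence interval, treating plants as replicates. False gains arise in this species when HMGR or tHMGR raises a nearly coeluting native compound with the same main ions. You introduced neither, and your spectra match the standard, so ordinary integration is appropriate. DXS feeds the plastid pathway that supplies the synthase, and a severalfold increase is a reasonable result.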